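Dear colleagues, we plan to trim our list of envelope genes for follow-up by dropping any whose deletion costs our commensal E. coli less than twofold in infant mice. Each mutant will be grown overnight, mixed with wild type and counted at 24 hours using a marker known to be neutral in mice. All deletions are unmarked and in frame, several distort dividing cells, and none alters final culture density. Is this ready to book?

Thanks for the details. Marker cost is usually our first question, but yours is already known to be neutral. We would look instead at the single pretreatment on which every decision rests. What an organism has just lived through can carry it across a short challenge. Predatory bugs fresh from rich food largely ignore poor prey for a couple of days, probably by drawing on reserves, so their appetite in a trial reflects the previous menu.

For your bacteria, the previous menu is a night in spent broth, and the short challenge may be passage through bile before growth resumes. That mechanism is unproven, and we don't know how many mutants behave this way. However, some that are misshapen while dividing look normal in stationary phase, and dosing them then can conceal a severe colonization defect. Your cutoff could discard your best genes.

Please add exponential-phase competitions before booking. Image every mutant in both phases in your inoculum medium, giving priority to those that change. Keep mutant and wild type in the same phase within each arm, allow for lagging mutants, and match doses by colony counts. Calculate each index against its own inoculum, and drop a gene only when both arms fall within your cutoff.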